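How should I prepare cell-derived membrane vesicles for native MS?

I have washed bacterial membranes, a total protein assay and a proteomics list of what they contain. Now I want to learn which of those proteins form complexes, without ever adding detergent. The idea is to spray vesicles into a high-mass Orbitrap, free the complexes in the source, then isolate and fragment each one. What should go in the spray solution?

Best answer: Use 500 mM ammonium acetate with 5% (v/v) plain glycerol, at about 300 μg/mL total protein.

You would normally remove glycerol, and liposome protocols will point you toward a strong supercharger such as glycerol carbonate. But those liposomes have up to 1,000 lipids per protein, against roughly 30–50 in native membranes. You have far less lipid to disperse, and your crowded vesicles tend to aggregate, which can end the spray before you collect the roughly 2,000 microscans a fragmentation spectrum needs. Glycerol stabilizes the membranes while supercharging just enough to release complexes in the source.

Make 100–200 nm vesicles by nitrogen cavitation, clean them on a 100 kDa filter and bring them into that solution. Spray from uncoated 4–5 μm tips with a platinum wire at 1.2–1.5 kV. Begin near −160 V desolvation and 300 °C, with 5 V in the collision cell.

The evidence is narrow and the lipid explanation unproven, so run a glycerol-free aliquot at identical settings. Keep the glycerol if it resolves more complexes and the signal lasts through your acquisition.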